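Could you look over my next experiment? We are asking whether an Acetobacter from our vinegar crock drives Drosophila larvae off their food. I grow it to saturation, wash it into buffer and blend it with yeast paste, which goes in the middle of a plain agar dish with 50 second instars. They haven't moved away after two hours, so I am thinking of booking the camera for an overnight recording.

Change the plate before extending the recording. Even Erwinia carotovora Ecc15, a known repellent, fails on plain agar, apparently because stationary cells need fresh nutrients beyond what yeast paste offers.

Let your patches sit on apple-juice or LB agar for 30 minutes, then introduce larvae and score departures for 2.5 hours or more. Run plain agar in parallel, with Ecc15 and clean yeast on nutrient plates as positive and negative controls. Your Acetobacter may not repel on any surface, so next vary duration, and confine any negative claim to the conditions tried.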